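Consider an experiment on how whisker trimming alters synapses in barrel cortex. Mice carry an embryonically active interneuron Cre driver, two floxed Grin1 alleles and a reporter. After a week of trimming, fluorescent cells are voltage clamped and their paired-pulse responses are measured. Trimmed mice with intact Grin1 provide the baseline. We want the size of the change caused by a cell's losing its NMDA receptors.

Reporter activation and Grin1 deletion are separate events, so only a fraction f of fluorescent cells is affected. Let B be the baseline response, S any network shift and D the effect within an affected cell. Escapers average B + S, and affected cells average B + S + D. The pooled difference from controls is therefore S + fD, which generally differs from D.

We cannot assume that f is 1. In hippocampal neurogliaform cells it approaches 1 with Nkx2.1-Cre, but with Htr3A-Cre and the same allele, about half keep NMDA/AMPA ratios above 1 and only a quarter are null, without improvement through the third week. The evidence is narrow, so estimate f for your own cross.

With GABA receptors blocked and one stimulus strength, divide each cell's NMDA peak (+50 mV, AMPA receptors blocked) by its AMPA peak (−70 mV). Count cells below the matched control minimum as affected, checking that absolute NMDA current also fell. Affected cells minus same-slice escapers then estimates D, and escapers minus controls estimates S. Obtaining n affected cells takes about n/f recordings.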